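A treatment meant to abolish an activity often only reduces it, and a sensitive system can make much of the remainder.

Fly geneticists use a drug-stabilised repressor to postpone gene knockdown until adulthood. At 25 °C, enough knockdown escapes during development that flies can emerge already impaired, and the damage is mistaken for rapid adult degeneration.

Soil microbiologists irradiate soil before adding a strain whose growth they want to count. A few resistant residents can survive, multiply on rewetting and be credited to the newcomer. In both cases, a supposed zero goes unmeasured and its contribution is assigned elsewhere.

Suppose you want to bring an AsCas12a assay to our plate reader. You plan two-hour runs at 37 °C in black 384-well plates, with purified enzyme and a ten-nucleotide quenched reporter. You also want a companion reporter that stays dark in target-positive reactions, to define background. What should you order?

That companion will be your zero, and a catalogue's "nuclease-resistant" may mean only slowly cut. Like soil survivors, cleaved molecules would accumulate during incubation, although they cannot multiply. Background would read high, and subtracting it would erase real signal.

With the related LbCas12a, reporters made entirely with 2′-O-methyl or phosphorothioate can still be cleaved. Of these and locked nucleic acid (LNA), only LNA at every position protects completely, while partial substitution slows or redirects cutting. Results vary between labs, and for your enzyme this is a suspicion to test.

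We recommend ordering a fully LNA candidate. Combine 50 nM enzyme, 50 nM guide and 200 nM reporter, with and without 20 nM target, and read beyond two hours. Run plain DNA in separate wells. Accept the candidate only if it stays within noise of its no-target trace while DNA rises strongly, and a 20 percent polyacrylamide, 8 M urea gel shows no shorter products.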